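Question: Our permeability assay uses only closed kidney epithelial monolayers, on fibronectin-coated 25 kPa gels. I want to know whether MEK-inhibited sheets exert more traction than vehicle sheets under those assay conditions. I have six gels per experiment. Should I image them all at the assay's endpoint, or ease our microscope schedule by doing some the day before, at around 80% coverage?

Best answer: You are judging a treatment against a reference that can shift, which misleads when a result from one state is extended to others. In these cells, control traction can fall nearly threefold during closure while MEK-inhibited traction stays flat, so the drug's apparent effect can reverse.

But your question concerns closed sheets alone. The reversal may well occur in your cultures, and it still cannot change which group pulls harder during the assay. Earlier imaging would spend gels on a state that you never use.

Image all six at the endpoint, three per group, and repeat in at least three independent experiments. Use identical reconstruction settings, average by gel and then by experiment, and report the ordinary comparison as traction in closed monolayers.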